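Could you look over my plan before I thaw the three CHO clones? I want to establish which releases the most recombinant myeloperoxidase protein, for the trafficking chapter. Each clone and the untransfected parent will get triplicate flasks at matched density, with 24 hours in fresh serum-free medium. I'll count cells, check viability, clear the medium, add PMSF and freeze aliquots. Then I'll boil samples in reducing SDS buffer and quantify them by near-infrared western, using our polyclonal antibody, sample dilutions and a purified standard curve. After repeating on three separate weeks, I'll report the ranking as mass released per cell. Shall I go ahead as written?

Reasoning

The ranking would mislead if the clones differed in something besides release that changed the signal. Growth and lysis are the obvious candidates, but matched density, a short collection, cell counts and viability cover those reasonably well. Clones could also differ in heme incorporation, which would distort an activity assay. You are measuring denatured protein, so that matters little, as does any effect of PMSF or freezing on activity.

Next I wonder whether the standard represents your samples. CHO cells mainly secrete the roughly 90 kDa precursor, whereas myeloperoxidase purified from neutrophils runs as heavy and light chains. If that is your standard, differences in transfer and epitopes could shift the absolute mass somewhat. That shift should be similar across clones expressing the same protein, though, and a polyclonal western will show you if one releases a different mixture of forms.

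Myeloperoxidase is also cationic and can stick to cells and plastic in serum-free medium. With the same parental background, flasks and handling, I see no particular reason for those losses to reverse a meaningful difference. Heating can cleave the heme-linked protein, but that is chiefly a concern without reductant, and your buffer is reducing. Finally, the untransfected parent identifies cross-reacting bands, the dilutions establish linearity, and three separate weeks test whether the order is stable.

I'm fairly confident this will give a sound ranking of mass released per cell. Thaw the clones and go ahead as written.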